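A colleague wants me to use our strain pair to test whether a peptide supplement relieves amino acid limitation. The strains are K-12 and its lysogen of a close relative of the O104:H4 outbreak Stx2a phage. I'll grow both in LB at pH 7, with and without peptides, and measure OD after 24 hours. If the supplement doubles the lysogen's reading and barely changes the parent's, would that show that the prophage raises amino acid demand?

I'd be inferring better growth from a larger remainder. Yet wherever cells carry a dormant agent that can kill them, a treatment can raise the final count just by reducing or postponing the killing. The peptides might delay stationary phase or alter the prophage's activity, and I would announce a nutritional requirement that doesn't exist.

There is plenty of room for that mistake with this phage group, though not necessarily with other Stx2a phages. In ordinary LB these lysogens can track the parent through exponential growth, then collapse to around 10-30% of its final OD, probably because the prophage induces by itself. I don't know what extra peptides do to that collapse.

I need complete curves for all four combinations, so that I can compare peaks and subsequent losses separately. For the lysogen in each medium, I'll get the phage-to-chromosome ratio by qPCR from the exponential starter and final whole culture. A similar peak with a shallower fall and smaller copy increase would point to less lysis. I'll pursue amino acid demand, in minimal medium, if the benefit doesn't follow the copy ratio.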